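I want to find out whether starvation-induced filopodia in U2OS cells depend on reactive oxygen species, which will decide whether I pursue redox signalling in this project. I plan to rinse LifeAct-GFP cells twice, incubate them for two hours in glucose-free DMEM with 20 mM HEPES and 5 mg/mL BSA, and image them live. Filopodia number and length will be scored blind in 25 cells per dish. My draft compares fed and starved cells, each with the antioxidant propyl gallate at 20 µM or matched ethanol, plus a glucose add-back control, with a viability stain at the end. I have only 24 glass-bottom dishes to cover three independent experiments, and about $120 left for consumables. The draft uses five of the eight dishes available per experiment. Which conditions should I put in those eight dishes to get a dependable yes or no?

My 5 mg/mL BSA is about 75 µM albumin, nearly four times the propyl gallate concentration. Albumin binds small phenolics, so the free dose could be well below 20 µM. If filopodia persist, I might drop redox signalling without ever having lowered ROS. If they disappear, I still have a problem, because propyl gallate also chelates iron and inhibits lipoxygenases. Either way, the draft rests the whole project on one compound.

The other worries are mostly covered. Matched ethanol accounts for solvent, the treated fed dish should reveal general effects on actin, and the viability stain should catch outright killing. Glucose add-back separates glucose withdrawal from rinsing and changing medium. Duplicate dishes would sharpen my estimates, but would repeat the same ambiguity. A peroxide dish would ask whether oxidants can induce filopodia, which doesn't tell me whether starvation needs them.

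To test that need, I have to ask which oxidant each reagent removes and what it leaves behind. Scavenging superoxide can produce H₂O₂, which lasts longer, enters cells and is the likelier signal. Propyl gallate could therefore preserve or even increase filopodia in a response that depends entirely on ROS, and a dismutase mimic such as Tempol would share that risk. Catalase turns H₂O₂ into water and oxygen. It is cheap, and it avoids my worries about albumin binding and iron chelation. A peroxide dish then becomes useful as the converse test.

I'll keep my five draft conditions and add starved cells with catalase, starved cells with both catalase and propyl gallate, and fed cells with H₂O₂, all at matched ethanol. In plastic wells beforehand, I'll find a nontoxic peroxide dose and confirm that my catalase clears it.

If catalase suppresses induction across the three experiments and peroxide mimics it, I'll pursue redox signalling even if propyl gallate fails to inhibit. Because catalase stays outside cells, a negative would count against extracellular peroxide while leaving intracellular ROS possible.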